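## An active mTOR inhibitor can lower LC3

When you judge an mTOR inhibitor by LC3 staining or blotting, as in batch testing, active drug can lower the signal. In RCC4 human renal carcinoma cells, 40 µM temsirolimus reduces the share of cells with more than 20 LC3 puncta at 9 hours and lowers LC3-II at 9–16 hours, while S6 phosphorylation is lost. Requiring LC3 to rise would reject this active drug.

## Why LC3 falls

Autophagy both produces and destroys LC3-II, so its level reflects the balance. The fall probably comes from faster autophagosome clearance, and the lysosome inhibitor chloroquine, at 40 µM, blocks the loss of puncta at 9 hours. However, chloroquine could also mask a fall caused by reduced formation.

RCC4 cells have high basal autophagy, which is one possible explanation for why LC3 falls instead of rising. The high dose or late sampling could matter as much, so check the direction whatever your baseline.

## Establishing the direction

Treat your cells with vehicle or a trusted batch at your own dose and time, each with and without chloroquine. Keep co-treatment short, because temsirolimus and chloroquine together, at 40 µM each, kill RCC4 cells by 18 hours. Blot for LC3-II, phospho-S6 and total S6. Judge phosphorylation without chloroquine, which can partly restore it. If phospho-S6 persists, check the drug and dosing before interpreting LC3.

To learn whether flux has increased, add chloroquine for only the last 2 hours. More chloroquine-induced LC3-II accumulation with drug than with vehicle supports higher flux. Less suggests reduced formation at that time, but doesn't exclude earlier rapid clearance that used up LC3. Use the blot for this, because chloroquine alone can make every cell punctate.

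## Where a rise is still right

Don't assume that the fall carries over to other cell lines, other inhibitors, nanomolar doses or times before 9 hours. If a trusted batch reproducibly raises LC3 under your conditions, keep requiring a rise. Chloroquine alone still raises LC3, even in renal carcinoma lines with high baselines.

## Deciding on a batch

Set acceptance limits from at least three runs of the trusted batch without chloroquine. Where that batch lowers LC3, accept a new one as active when, under the same conditions, its drop in LC3 is within those limits and phospho-S6 is lost with total S6 unchanged.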